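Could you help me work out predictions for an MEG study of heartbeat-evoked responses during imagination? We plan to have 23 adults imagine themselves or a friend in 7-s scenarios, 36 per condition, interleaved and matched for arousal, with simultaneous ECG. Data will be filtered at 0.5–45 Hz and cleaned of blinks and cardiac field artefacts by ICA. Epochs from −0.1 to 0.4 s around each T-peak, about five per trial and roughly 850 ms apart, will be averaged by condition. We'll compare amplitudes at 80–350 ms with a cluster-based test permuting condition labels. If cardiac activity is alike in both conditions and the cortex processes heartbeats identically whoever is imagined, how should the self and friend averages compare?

With the same cardiac input and cortical processing, the self and friend averages should match apart from noise.

Imagining yourself could, however, produce different slow activity from imagining a friend, and a sustained offset would enter every epoch regardless of heartbeat timing. To matter, it must survive both filtering and averaging. A shift lasting 7 s lies mostly around 0.1 Hz or below, so your 0.5 Hz high-pass largely removes it. Faster activity unrelated to heartbeats falls at random phases across roughly 180 epochs per condition and averages towards zero.

The straightforward prediction therefore holds: expect overlapping waveforms at 80–350 ms and no significant cluster, barring the usual 5% false-positive chance.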